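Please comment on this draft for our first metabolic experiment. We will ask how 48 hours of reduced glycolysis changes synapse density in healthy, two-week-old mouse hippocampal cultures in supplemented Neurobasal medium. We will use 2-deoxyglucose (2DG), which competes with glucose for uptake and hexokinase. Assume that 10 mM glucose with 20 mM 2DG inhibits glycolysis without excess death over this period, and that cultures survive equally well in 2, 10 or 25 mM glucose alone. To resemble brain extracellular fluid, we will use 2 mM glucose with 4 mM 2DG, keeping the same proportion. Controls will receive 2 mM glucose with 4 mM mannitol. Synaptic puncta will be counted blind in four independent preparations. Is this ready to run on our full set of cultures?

My first question is whether keeping the ratio keeps the treatment. Competition depends on the ratio alone only when the transporter or enzyme is saturated. Neuronal glucose transport, as I recall, is half-saturated in the low millimolar range, so a fivefold dilution could matter. The dish is also a finite supply. Half a millilitre at 2 mM holds just one micromole, and cultures can consume much of that in two days. If glucose disappears faster than 2DG, the ratio climbs, while trapped 2DG phosphate continues to burden the cells.

Do the stated assumptions protect me? Survival in 2 mM glucose alone shows that uninhibited cells cope. Survival with 2DG at 10 mM glucose shows that inhibited cells cope when well supplied. Neither tests the combination. It might be harmless, but it might injure neurons, and dying dendrites would lose puncta just as convincingly as healthy ones remodelling their synapses. Blind counting and four preparations would reproduce either result faithfully.

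Osmolarity does not worry me, because the addition is small and mannitol matches it. Low glucose by itself is shared with the controls. Other fuels in the medium could soften the effect, but would not manufacture a difference.

There is another route to fewer puncta, though. I know that 2DG also acts as a mannose analogue and disrupts N-linked glycosylation, on which many synaptic receptors and adhesion proteins depend. Over 48 hours, that could reduce synapses independently of energy supply, and mannitol would not reveal it. A little mannose often relieves this effect, although it can also feed glycolysis, so a rescue is interpretable only if lactate production stays suppressed.

I am fairly sure the draft is premature, without being sure the dose is toxic. I would first pilot the exact mixture for 48 hours at the intended density and volume, confirming that lactate output falls while glucose remains and neurons stay intact. Only then would I commit the full set, adding a 2DG group with low-dose mannose.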